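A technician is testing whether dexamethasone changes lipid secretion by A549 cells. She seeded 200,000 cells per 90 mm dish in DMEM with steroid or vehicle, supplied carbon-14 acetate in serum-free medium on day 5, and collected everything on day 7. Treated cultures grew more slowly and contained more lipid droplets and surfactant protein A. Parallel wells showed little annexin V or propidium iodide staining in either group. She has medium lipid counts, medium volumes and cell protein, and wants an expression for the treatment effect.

Begin with where the counts originate. Cells build acetate into lipids, and some of those lipids reach the medium, either through secretion or from the membranes of dying cells.

When A549 monolayers sit unpassaged for two or three weeks, secretion weakens and death becomes common, probably through crowding. Slow growth, stored lipid and abundant surfactant protein A then accompany decline, and the experiment needs an earlier harvest. These dishes, however, were sparsely seeded and collected on day 7, with little death. They never reached that state, so the standard calculation applies.

1. Let C be the background-corrected counts in lipid extracted from a medium sample of volume v. Extraction separates the lipid from unused acetate, so the concentration of labelled lipid is C/v.

2. The cells released that lipid into the whole medium volume, V. The amount present per dish is therefore (C/v) × V.

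3. More cellular material releases more lipid, and the treated dishes grew less. Divide by total cell protein, P, to obtain secretion per unit biomass: S = (C/v) × V/P.

4. Both groups were labelled for the same 48 hours, so no adjustment for duration is needed. Calculate S for each dish, then take R = mean treated S divided by mean vehicle S.

5. A steroid could alter the protein content of each cell. If parallel cell counts are available, substitute cell number for P and see whether the direction agrees.

6. Estimate the uncertainty in R from independent platings.

An R reliably above one means that treated cells released more labelled lipid per unit protein, and an R below one means that they released less. The value reflects two days of turnover rather than an instantaneous rate. The technician can report it from the samples she already has, with no change to her schedule.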